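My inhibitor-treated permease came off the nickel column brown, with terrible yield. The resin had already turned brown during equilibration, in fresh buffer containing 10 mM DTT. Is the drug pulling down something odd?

It's almost certainly the DTT, since the resin turned brown before it saw any protein or drug. At 10 mM, DTT reduces and complexes the nickel on many resins, causing both the colour and the loss of binding capacity.

Use fresh resin, and replace the DTT in all lysis and column buffers with 0.5 mM TCEP or 2 to 5 mM mercaptoethanol. You can omit reductant if the permease doesn't need it. Keep the inhibitor as before. If DTT is essential, add it after elution, or use a resistant resin such as Ni Sepharose excel within its stated limits.

If you saved the flow-through, check it by anti-His blot, as much of your protein may be there. Don't boil the gel sample, because permeases often aggregate. To recover the protein, desalt into DTT-free buffer containing detergent and inhibitor, then rebind to fresh resin. Ordinary Ni-NTA can often be rescued by stripping with 100 mM EDTA, washing thoroughly and recharging with 100 mM nickel sulfate, but discard it if it stays brown.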